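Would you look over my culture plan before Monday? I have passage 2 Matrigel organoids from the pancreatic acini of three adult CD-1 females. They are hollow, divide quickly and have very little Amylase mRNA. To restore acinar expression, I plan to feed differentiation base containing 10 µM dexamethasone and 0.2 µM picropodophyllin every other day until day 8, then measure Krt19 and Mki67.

Hollow, enzyme-poor organoids form as acinar cells adopt a duct-like state during growth. Your two drugs start the return journey, but after day 4 they obstruct maturation. Keep your doses for the feeds on days 0 and 2, then switch completely to base lacking both on days 4 and 6. Add Amylase and Cpa1 to your panel, sampling on days 0, 4 and 8. Your current markers decline with or without withdrawal, so they would hide weak enzyme induction. Leave a few wells per mouse on your original schedule to measure the difference.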